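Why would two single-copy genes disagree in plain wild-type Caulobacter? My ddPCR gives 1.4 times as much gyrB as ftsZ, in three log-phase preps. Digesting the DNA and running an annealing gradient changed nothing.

Most likely both measurements are right, and you are seeing chromosome replication. In Caulobacter, gyrB lies close to the origin, while ftsZ is much farther along the chromosome arm. Any cell whose forks have passed gyrB but not ftsZ has two copies of one and a single copy of the other. Caulobacter initiates only once per cell cycle, so a growing population should fall between 1 and 2, and 1.4 is plausible. Digestion and annealing temperature would not change that.

To confirm it, compare log-phase DNA with DNA from cells that are not replicating. A fully stationary culture is easiest, and its ratio should fall towards 1.0, but older cultures may still hold partly replicated chromosomes. For a cleaner test, treat a growing culture with rifampicin at about 15 µg/mL for three to four hours so that existing rounds finish, or isolate swarmer cells if your strain is synchronizable, as NA1000 is.

If the ratio stays at 1.4 in those cleaner samples, try a second amplicon in each gene. That would expose an ftsZ assay that undercounts or a gyrB assay that also detects something else, such as its paralogue parE.

For future copy number work, choose a reference within about 10 kb of your target or about as far from the origin, or use cells that have finished replicating. Slower growth alone may not remove the bias, which depends on the fraction of the cell cycle spent replicating.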